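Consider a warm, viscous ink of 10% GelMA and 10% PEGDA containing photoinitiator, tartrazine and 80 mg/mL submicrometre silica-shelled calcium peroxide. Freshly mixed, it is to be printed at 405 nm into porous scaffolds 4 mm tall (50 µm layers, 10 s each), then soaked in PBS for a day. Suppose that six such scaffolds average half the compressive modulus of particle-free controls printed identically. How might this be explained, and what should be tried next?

The likeliest explanation is that the filled ink cured less completely, so the next step is to adjust its light exposure.

At 80 mg/mL, submicrometre particles scatter 405 nm light strongly. With tartrazine already limiting penetration, an exposure that suits clear ink can leave each layer weakly crosslinked and poorly bonded. Oxygen from the peroxide may also inhibit polymerisation or leave bubbles during soaking.

Could settling have produced a weak region? Printing 80 layers takes about 13 minutes of exposure. Even a 1 µm particle in ink only ten times as viscous as water sinks at roughly 0.1 µm/s, or about 0.1 mm in that time. That is too little to matter in a freshly mixed, 4 mm print.

Measure cure depth against exposure for both inks, then reprint with longer exposures or less tartrazine, checking that the pores stay open. Compare gel fraction and modulus before and after soaking. Recovery with more light would support undercuring, whereas softening that appears only after soaking would point to bubbles or chemical degradation.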